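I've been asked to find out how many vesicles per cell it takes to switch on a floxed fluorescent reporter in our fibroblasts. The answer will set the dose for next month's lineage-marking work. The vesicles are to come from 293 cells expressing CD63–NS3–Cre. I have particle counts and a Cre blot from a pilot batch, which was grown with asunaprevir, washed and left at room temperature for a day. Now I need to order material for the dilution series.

A hasty titration could blame poor uptake for a dose inflated by membrane-bound Cre. Cargo loaded under asunaprevir remains almost wholly attached, and warming purified vesicles, even for 72 hours, doesn't free it. I'll order a batch grown without the drug, since unblocked NS3 seems slow enough to permit sorting before release. Support for this is limited to a few blots, so I'll measure free Cre band intensity per particle in both batches before setting doses. Delivery still needs its own test, because soluble Cre must also escape the endosome.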